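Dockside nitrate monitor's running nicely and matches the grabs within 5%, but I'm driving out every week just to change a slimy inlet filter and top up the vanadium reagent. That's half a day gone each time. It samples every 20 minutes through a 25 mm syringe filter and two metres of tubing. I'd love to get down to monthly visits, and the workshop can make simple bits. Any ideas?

I'd fit a much larger filter with a plastic guard and scale up the reagent supply. A 25 mm disc has only about 4 cm² of area, whereas a pleated capsule of the same pore size offers hundreds. Have the workshop make a removable plastic mesh cage, roughly 0.5 mm aperture, and mount it facing downwards, shaded and clear of the bottom. Use opaque tubing to discourage algae. Copper is tempting against slime, but keep it, brass and copper paint away from the inlet. A few micromolar of leached copper suppresses the colour with vanadium reagent, giving low readings that still look plausible.

The catch with a larger filter is dead volume, so choose a small capsule and flush about three times the combined capsule and tubing volume before each reading. If the pump can't manage that, try a 47 or 90 mm membrane in a shallow plastic holder. An automatic backflush with filtrate is the next step if it still clogs.

For reagent, a month is about 2,200 cycles, so load six times your weekly consumption to leave a margin. Vanadium(III) oxidises in air, so use a foil-laminate bag with the air squeezed out, kept cool. Scale up the standard, blank and waste containers too. If hourly data would do, that alone cuts reagent use and filter loading by two thirds.

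Try a fortnight first, then a month, taking a grab before and after servicing, since biofilm can consume nitrate before it restricts flow. A spare inlet assembly on quick connectors lets you swap it in minutes and clean it back at the lab.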